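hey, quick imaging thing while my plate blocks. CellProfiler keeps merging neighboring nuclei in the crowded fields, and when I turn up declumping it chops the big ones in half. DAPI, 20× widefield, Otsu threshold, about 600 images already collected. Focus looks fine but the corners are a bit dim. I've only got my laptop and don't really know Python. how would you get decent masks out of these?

I'd switch to StarDist in Fiji, which handles crowded nuclei of mixed sizes well, runs on a laptop and needs no Python. Enable the StarDist, CSBDeep and TensorFlow update sites, then use the Versatile (fluorescent nuclei) model with default settings on ten images, including your worst. Raise the probability threshold if it picks up debris, downscale if big nuclei still split, and add tiles if memory runs short.

Record a macro to batch the rest, saving label images as TIFFs. CellProfiler can load those as objects in NamesAndTypes, so your measurement steps stay the same. If installation is troublesome, as it can be on Apple silicon, or your nuclei are lobed, try the Cellpose graphical interface.

To stay within CellProfiler, fix the dim corners first using CorrectIlluminationCalculate across all images with heavy smoothing, then divide with CorrectIlluminationApply. Try adaptive Otsu and declump by Shape, since patchy DAPI makes intensity declumping split large nuclei. Measure a few diameters, set the minimum distance between maxima to about a typical radius, and increase smoothing until the big ones stay whole.

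Whichever you use, compare against hand counts in a few crowded and sparse fields from each condition, then lock the settings for all 600. If you're measuring intensity, keep the illumination correction even with good masks.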